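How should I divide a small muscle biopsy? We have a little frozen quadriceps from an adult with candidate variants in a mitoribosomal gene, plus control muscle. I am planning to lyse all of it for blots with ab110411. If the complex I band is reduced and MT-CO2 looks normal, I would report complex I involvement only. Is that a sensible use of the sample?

Keep a portion for complex IV enzyme activity, and blot COX4 alongside your cocktail. Detect it on another membrane or channel, as it migrates near NDUFB8. From the same lysate, take linear-range COX4 and MT-CO2 signals, correct for total protein, and compare each with control.

Your cocktail judges complex IV entirely by MT-CO2. In skin fibroblasts partly lacking MRPL42, that band appears normal while COX4 and enzyme activity are reduced, so a combined defect passes for complex I alone. That finding comes from fibroblasts, and COX4 isn't established as a better marker in muscle, which makes the activity assay especially valuable for you.

You may wonder why a mitoribosome product would look normal at all. Residual translation might be enough to maintain a long-lived protein, or a saturated or cross-reacting band might conceal a fall. Both are only possible explanations. You needn't choose between them, because under either one the band cannot show that the enzyme works. Split the biopsy before you lyse anything.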